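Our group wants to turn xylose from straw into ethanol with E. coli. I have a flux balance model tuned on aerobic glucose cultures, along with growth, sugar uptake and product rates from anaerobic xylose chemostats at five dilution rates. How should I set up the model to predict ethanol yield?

Replace the aerobic ATP maintenance first, or you risk exaggerating product yield. On glucose, total maintenance is about 70 mmol/gDW/h in fast aerobic growth, but about 20 and nearly growth-independent anaerobically. Xylose needs its own fit.

With oxygen closed and growth and succinate fixed at measured values, find the maintenance flux that makes minimum xylose uptake match each chemostat. Regress these fluxes on growth rate. The slope replaces the growth-associated cost, and the intercept replaces the non-growth-associated cost. Findings vary among labs, so verify against ethanol, acetate and formate rates excluded from fitting.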